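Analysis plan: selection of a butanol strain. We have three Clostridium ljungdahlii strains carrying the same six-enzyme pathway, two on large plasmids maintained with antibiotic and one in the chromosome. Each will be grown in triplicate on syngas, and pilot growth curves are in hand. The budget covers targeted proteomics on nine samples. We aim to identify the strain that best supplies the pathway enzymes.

We will harvest each strain as it enters stationary phase, judged from its own growth curve, before density falls and with gas still available. Strains that look alike in exponential growth can diverge by then, and plasmid expression can fade despite selection. That late difference may be what separates good producers from poor ones, so our single harvest must capture it. Antibiotic exposure and pH regime will be matched. Because evidence linking late abundance to production is limited, we will check the ranking against final titers, which will decide any disagreement.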